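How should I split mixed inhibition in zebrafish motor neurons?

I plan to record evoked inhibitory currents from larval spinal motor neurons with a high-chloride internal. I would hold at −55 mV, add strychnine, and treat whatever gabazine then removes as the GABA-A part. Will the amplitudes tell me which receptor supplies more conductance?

Only if their driving forces are similar. In mouse cochlear nucleus, GABA-A currents can reverse 10–15 mV negative to glycine currents within one cell, so one component can almost disappear. Labs report differing results, so test your fish.

In about five cells, step through voltages before and during strychnine, subtract to get glycine, and find both zero crossings. Measure drift in matched, blocker-free recordings. If the reversals clearly agree, hold well away from them. If they separate beyond drift and error, compare each cell's current-voltage slopes. Their accuracy advantage is untested, but they account for driving force, so report those.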